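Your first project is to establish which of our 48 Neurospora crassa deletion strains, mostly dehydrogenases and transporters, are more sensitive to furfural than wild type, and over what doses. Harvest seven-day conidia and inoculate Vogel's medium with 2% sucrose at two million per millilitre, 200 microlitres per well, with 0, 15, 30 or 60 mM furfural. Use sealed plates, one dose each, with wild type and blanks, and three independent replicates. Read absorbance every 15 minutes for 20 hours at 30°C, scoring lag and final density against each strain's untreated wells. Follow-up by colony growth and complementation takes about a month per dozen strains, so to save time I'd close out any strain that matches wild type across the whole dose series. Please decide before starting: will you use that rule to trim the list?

Closing out a strain means trusting a negative, so let's ask how we could get a false one. Furfural is volatile, but sealing the plates and giving each its own dose limits loss and transfer between doses. Slow growers could mislead us, but we score each against its untreated wells. Mycelium makes absorbance noisy, though lag and three independent replicates should reveal large effects. The top doses might stop everything, and a match there would say nothing, but we would see that in the curves.

What we wouldn't see comes from starting every well with conidia. Lag largely reports germination and early outgrowth, while final density may simply reach a plateau. Fungi also reduce furfural to the less toxic alcohol, so a dense inoculum in 200 microlitres could remove much of it before many hyphae form. A dehydrogenase or transporter that matters mainly in established hyphae might then never be tested. More doses and replicates wouldn't help, since they all begin at the same stage.

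The rule therefore assumes that normal tolerance during germination means normal tolerance during colony growth. We haven't measured that, and if only the hits go on to colony assays, we never will. Our shortlist could validate beautifully while sensitive strains sat among the discards.

Does finding out cost a month per dozen? It shouldn't, because we can leave out complementation. We can transfer plugs of growing mycelium to sealed agar plates with and without furfural, at a dose that partly inhibits wild type, and compare relative extension rates. Neurospora grows fast enough that this should take a week or two.

So no, we won't use the rule as written. I'm confident it claims more than the screen measures, although I can't say any strain would actually be missed. We'll run the screen as planned, give the apparent negatives that plug test, and close out only those that match wild type in both.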